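Dear colleague,

In a fish retina labelled for a visual pigment's RNA, the cone cells can glow cleanly and still add up to too few. The harsh labelling procedure probably removes whole patches of them. Counting by shape in a retina spared that treatment tends to give higher densities.

Biochemists have similar trouble with the blue dye that charges protein complexes for electrophoresis. It can pull the head off the enzyme ATP synthase, which then looks as though it was never fully assembled. Both preparations seem to undo part of what is being measured, and leave something believable behind. Now to your project.

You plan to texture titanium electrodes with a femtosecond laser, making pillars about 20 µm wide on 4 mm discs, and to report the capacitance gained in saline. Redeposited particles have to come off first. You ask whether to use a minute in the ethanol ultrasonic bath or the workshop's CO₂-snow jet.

Here too, something delicate must survive a treatment before you measure it. A force that dislodges unwanted material also acts on anything else weakly attached. Your pillars' fine projections correspond to the cones and the enzyme head. If they go, capacitance will read low, and you will blame the laser. Unlike the biochemists, you cannot just omit the treatment, since loose particles may inflate the reading.

On Pt-10Ir textured near 10 J/cm², one minute of ethanol sonication can break off pieces as large as 5–10 µm, lowering charge storage and capacitance while the surface still looks intact. Snow stabilizes that alloy about as well, takes pieces up to 2–4 µm, and preserves more performance.

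For titanium this is only a suspicion, so start with snow, aimed about 30° to the stage, and sonicate a few discs for comparison. Image identical spots before and after cleaning. Cycle at least three discs per method alongside uncleaned ones, and among the surfaces that stay unchanged, choose the one with the highest capacitance.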